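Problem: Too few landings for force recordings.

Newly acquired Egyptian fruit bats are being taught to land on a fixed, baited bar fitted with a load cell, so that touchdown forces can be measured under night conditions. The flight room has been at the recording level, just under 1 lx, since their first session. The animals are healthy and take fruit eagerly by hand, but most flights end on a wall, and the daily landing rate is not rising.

Change the lighting before replacing animals. These bats may fail to learn a location in dim light yet reach it there once it is familiar, probably because they learn layouts by sight. Train at about 28 lx until each bat lands on 80% of trials on two consecutive days. Then, leaving the bar and room unchanged, return to the recording level and retrain to the same criterion before collecting forces. The evidence for this remedy is limited, so check that each bat's landing rate climbs under the lights and recovers after dimming.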